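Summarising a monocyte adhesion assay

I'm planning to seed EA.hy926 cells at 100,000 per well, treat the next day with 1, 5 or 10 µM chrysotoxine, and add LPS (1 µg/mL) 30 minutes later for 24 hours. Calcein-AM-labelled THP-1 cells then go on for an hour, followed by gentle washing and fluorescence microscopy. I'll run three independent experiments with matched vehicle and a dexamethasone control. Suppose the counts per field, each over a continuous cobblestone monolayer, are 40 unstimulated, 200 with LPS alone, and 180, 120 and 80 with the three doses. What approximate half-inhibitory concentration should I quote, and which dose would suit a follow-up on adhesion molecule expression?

I'll start with what the endothelial cells experience. They settle overnight, meet chrysotoxine for half an hour, and then spend a day with both compound and LPS. During the first few hours they switch on inflammatory genes, and by 24 hours they should still display sustained adhesion molecules such as ICAM-1. The rise from 40 to 200 attached cells tells me they are still activated when measured.

Could chrysotoxine simply be killing them? To explain a fall from 200 to 80 through lost surface, more than half the monolayer would have to disappear. Dying endothelial cells round up and leave gaps, yet every count comes from a continuous cobblestone sheet. Subtle stress remains possible, but cell death on the required scale does not fit.

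The THP-1 cells arrive only for the final hour. Even if the medium is not changed, they meet at most 10 µM compound briefly, and would have to lose their calcein or their grip within that time. Such rapid killing seems unlikely at a dose the endothelium tolerates for a day. Rinsing the monolayer before adding them would also limit any direct effect on their adhesion.

So I can take the counts at face value. LPS adds 160 cells per field above baseline, and the three doses remove 20, 80 and 120 of those, giving 12.5%, 50% and 75% inhibition. Half-inhibition corresponds to 120 cells per field, which is the middle dose.

I would quote a half-inhibitory concentration of about 5 µM for LPS-induced adhesion, calling it approximate because it rests on three doses. For the expression follow-up I would use 10 µM, which gives the largest effect with an intact monolayer, and add 5 µM if there is room. I'd measure ICAM-1 at 24 hours and include a 4–6 hour sample for earlier responses.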